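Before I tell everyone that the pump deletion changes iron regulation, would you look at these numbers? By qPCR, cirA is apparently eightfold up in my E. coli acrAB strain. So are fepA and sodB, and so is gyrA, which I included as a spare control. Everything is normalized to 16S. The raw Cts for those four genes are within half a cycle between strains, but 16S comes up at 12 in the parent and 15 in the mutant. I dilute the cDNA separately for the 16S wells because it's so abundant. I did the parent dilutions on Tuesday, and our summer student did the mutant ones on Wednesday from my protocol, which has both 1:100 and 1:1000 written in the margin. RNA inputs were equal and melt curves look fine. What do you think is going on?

This is almost certainly a 16S dilution mismatch, so hold the announcement. Your four genes have essentially unchanged raw Cts, and the three-cycle shift in 16S produces the entire eightfold effect. A tenfold dilution difference predicts about 3.3 cycles, which fits 1:100 for the parent and 1:1000 for the mutant. Real iron limitation should also raise cirA and fepA while lowering sodB and leaving gyrA roughly alone.

1. Renormalize your existing data to gyrA. The three iron genes should show little or no change.
2. Ask the student which dilution they used, and check the tube labels. The protocol was ambiguous, so it is an easy thing to have happened.
3. Make fresh 1:1000 dilutions of both cDNAs side by side and run 16S on one plate. I expect the gap to vanish.
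4. If it persists, run a short dilution series of each to check efficiency, then check RNA integrity and repeat the reverse transcriptions together.

Leave just one dilution in the protocol, and consider using gyrA plus a second validated mRNA reference, so that everything comes from the same cDNA dilution. As they stand, these data show no evidence that deleting acrAB changes iron regulation under your conditions. If you want to test it properly, use three biological replicates and include dipyridyl-treated parent as a positive control.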